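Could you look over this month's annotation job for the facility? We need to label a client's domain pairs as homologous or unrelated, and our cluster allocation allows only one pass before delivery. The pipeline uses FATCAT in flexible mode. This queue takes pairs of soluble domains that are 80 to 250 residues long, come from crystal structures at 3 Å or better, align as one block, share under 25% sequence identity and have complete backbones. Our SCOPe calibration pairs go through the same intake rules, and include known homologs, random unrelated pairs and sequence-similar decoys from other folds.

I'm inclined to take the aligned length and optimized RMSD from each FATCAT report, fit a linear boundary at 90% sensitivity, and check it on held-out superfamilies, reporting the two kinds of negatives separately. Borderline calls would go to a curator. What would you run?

For a true homolog to land on the right side of your boundary, FATCAT has to find its conserved core, and the length and RMSD have to mean the same thing as they did in calibration. The main threat in flexible mode is that twists let unrelated domains achieve long alignments at low RMSD. Your intake removes it, because a single block has no twists and is effectively a rigid superposition. Complete backbones and the resolution limit likewise make coordinate quality an unlikely source of trouble.

Domain size could blur the boundary, since 70 matched residues mean more in an 80-residue domain than in one of 250. I would expect some loss among small homologs, but the range is bounded and the calibration obeys the same rules, so that cost should appear in your measured performance. Holding out superfamilies guards against learning particular families, and reporting decoys separately stops easy negatives from flattering the result.

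What remains unverified is that the client's unrelated pairs resemble yours. Domains sharing a fold without established common ancestry may be rare among random pairs, and could score like homologs. That limits how far your error rates transfer, but another geometric score would be unlikely to resolve it, and SCOPe itself cannot certify such pairs as unrelated. The single cluster pass adds little risk, as fitting and checking the boundary need only the finished reports.

I would run the job as you propose. Take aligned length to mean the equivalent residues over which the optimized RMSD is calculated, fit at 90% sensitivity, evaluate on the held-out superfamilies, and send the borderline calls to your curator.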